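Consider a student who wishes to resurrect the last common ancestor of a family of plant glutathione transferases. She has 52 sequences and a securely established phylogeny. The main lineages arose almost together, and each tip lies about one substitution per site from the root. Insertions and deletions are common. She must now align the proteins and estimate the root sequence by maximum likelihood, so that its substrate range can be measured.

The usual approach gives the aligner the established tree, but in such families this can worsen PAGAN and Clustal Omega roots even as other nodes improve. She should prefer MAFFT L-INS-i (`--localpair --maxiterate 1000`), or E-INS-i (`--genafpair --maxiterate 1000`) for several domains. PRANK, which the tree does help, provides a comparison. She should reconstruct from both untrimmed alignments on the established tree, doubting disagreements and overlong ancestors, because separating homologous residues appears more harmful than merging unrelated ones. The evidence comes only from simulation, and simulating her own family would test it.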